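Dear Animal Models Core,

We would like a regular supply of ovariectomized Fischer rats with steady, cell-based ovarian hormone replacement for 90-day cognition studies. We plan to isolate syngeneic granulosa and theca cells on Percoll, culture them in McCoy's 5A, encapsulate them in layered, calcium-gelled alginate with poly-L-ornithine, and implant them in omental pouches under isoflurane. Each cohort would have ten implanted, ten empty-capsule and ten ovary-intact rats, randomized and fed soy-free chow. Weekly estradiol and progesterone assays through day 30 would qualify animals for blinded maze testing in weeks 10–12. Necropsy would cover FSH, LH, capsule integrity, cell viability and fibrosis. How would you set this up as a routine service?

This service needs to deliver rats whose implants are still secreting steadily during weeks 10–12. Much of the design supports that. Syngeneic cells minimise rejection, the omentum provides a good blood supply, and layering allows theca-derived androgen to reach granulosa cells for conversion to estradiol. Soy-free chow limits dietary estrogens, while empty capsules control for surgery and material effects. Poly-L-ornithine can provoke fibrosis, but that alone does not justify abandoning a coating that adds strength.

The more serious concern is that qualification ends roughly five weeks before testing begins. Calcium alginate gradually loses its crosslinking ions through exchange with sodium in tissue fluid, so capsules can swell, weaken and expose their contents or inflammatory coating. The enclosed cells may also lose steroid output, with no new follicles to replace them. Implants could therefore pass every assay through day 30 and fade before the maze. Poor performance would then be misread as hormone replacement failing to protect cognition.

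Necropsy offers only partial protection. It would reveal gross failure, but after the cohort had been used and without dating the decline. Intact capsules and viable cells do not establish adequate secretion. Terminal FSH and LH are informative, but reflect feedback near day 90 and cannot show that exposure was steady throughout testing. Switching to strontium or barium might strengthen the gel, although it would not address declining cell function and is premature without evidence of breakdown.

I would make one change: continue estradiol and progesterone measurements through day 90 in all groups, basing qualification on preset ranges through the testing period and sampling away from maze sessions. The first cohort should demonstrate that durability before regular supply is promised. Whether these capsules will fade is uncertain, but I am confident that day-30 results alone leave a material risk of testing inadequately replaced animals.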